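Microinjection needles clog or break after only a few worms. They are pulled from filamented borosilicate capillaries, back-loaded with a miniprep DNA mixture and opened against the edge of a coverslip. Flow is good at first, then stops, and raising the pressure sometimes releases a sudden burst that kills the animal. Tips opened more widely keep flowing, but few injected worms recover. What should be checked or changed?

Particles in the DNA mixture are the likeliest cause, since good flow followed by blockage and a burst is typical of a plug. Spin the mixture at full speed for 10 to 15 minutes, move the top portion to a clean tube, and load about 0.5 µL from that.

To locate the problem, test a needle of filtered buffer and one of DNA under oil, without worms.

- If only the DNA clogs, repurify it with an extra wash or ethanol precipitation, and keep the total near 100 to 150 ng/µL.
- If both clog, use dust-free capillaries and freshly pulled needles, and keep loaded tips under oil so they cannot dry.
- If clogging starts only after injections, tissue or bacteria are blocking the tip. Let worms crawl on unseeded agar first, maintain slight positive pressure, and pulse the needle clear after each animal.
- If tips snap, pull a shorter, stiffer taper. Enter at about 15 to 30 degrees, avoid the pad, and keep the worm firmly stuck down.

Keep the opening around 1 µm, as wider tips cause lethal wounds. Always clear blockages outside the animal, and replace the needle if a pulse or gentle brush against glass fails. If recovery remains poor with fine tips, suspect drying, and get each worm off the pad into buffer within a few minutes.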